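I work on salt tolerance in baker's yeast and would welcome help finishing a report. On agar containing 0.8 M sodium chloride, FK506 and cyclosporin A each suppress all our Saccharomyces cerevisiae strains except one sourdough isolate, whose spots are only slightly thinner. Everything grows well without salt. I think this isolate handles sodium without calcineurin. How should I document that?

Test it by deletion, and expect a larger defect than the drugs gave you. FK506 needs FKBP12 and cyclosporin A needs cyclophilin A, but both must also accumulate in the cell. They can both underperform in one isolate at doses that stop its relatives.

1. Make two independent calcineurin nulls in the sourdough isolate and in your comparison strains. Remove every copy of CNB1, and ideally restore it at its own locus as a control.
2. Spot fivefold dilutions with and without salt, on vehicle and each drug.
3. Score dependence from drug-free mutants against their parents, allowing for defects without salt. Each lost spot represents about fivefold.
4. Look for a null that grows worse than its drugged parent, which points to partial inhibition.
5. Follow triplicate shaken cultures, with and without salt, for up to 96 hours. A null that still looks comparatively healthy on plates may do as badly as the others in broth.

This reasoning rests on limited evidence from another fungus, so write your claim after steps 4 and 5.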